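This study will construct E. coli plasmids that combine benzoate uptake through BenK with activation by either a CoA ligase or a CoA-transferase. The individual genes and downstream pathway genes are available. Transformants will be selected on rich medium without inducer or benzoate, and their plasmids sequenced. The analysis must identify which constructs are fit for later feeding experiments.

Conventional practice would make a verified two-gene module the first milestone, but that milestone can halt an otherwise feasible project. In E. coli on rich medium lacking added benzoate, BenK with either enzyme gives no correct clones, whereas single genes and larger constructs containing benzoyl-CoA consumers are obtainable.

The primary constructs will therefore include Geobacter metallireducens bbsABCD from the first assembly. All maps will be reviewed so that no required intermediate carries only uptake and activation.

Because the effect is known in one cloning system, its relevance to our vector will be checked by assembling the two-gene versions in parallel. Vector, competent cells and uninduced medium will be matched. For each design, we will report sequence-correct clones as a fraction of those examined. A difference will not be taken as proof of CoA depletion, the likely cause, since extra DNA could also alter expression or assembly.

Toxic constructs select for inactivating mutations, so function will also be tested. Sequence-correct clones will advance when they form benzoyl-CoA and added benzoate slows their growth more than that of a transporter-free control.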